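When does a high dose understate an effect? A gel film heavily loaded with nanoparticles of a barely soluble drug can deliver less drug than a lightly loaded one. The drug probably dissolves faster than it can escape, then solidifies within the gel.

Similarly, soap-like compounds push a fluorescent probe off bacterial lipids, but beyond a certain dose the glow fades, probably because mixed clusters capture the probe. Both responses turn downward in materials that tend to aggregate.

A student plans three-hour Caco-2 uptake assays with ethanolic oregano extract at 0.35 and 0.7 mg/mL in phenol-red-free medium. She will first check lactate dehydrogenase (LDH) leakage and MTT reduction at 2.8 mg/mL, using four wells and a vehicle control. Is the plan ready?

Match the parts:

- The drug or soap-like compound corresponds to the extract's hydrophobic constituents.
- Release or fluorescence corresponds to LDH leakage.
- Underrated delivery or binding corresponds to overlooked damage at the working doses.

It is not ready. Leakage from ethanolic extracts can peak at moderate doses and return to baseline at high ones, probably through precipitation. Short-term MTT can look healthy even in leaking cells. She should test twofold steps from 2.8 to 0.044 mg/mL, add a full-lysis control, and measure the absorbance lost on spinning cell-free mixtures. Since the readout itself could be dimmed, as with the probe, she should also add extract to cell lysate. Only doses below the first LDH failure are acceptable.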